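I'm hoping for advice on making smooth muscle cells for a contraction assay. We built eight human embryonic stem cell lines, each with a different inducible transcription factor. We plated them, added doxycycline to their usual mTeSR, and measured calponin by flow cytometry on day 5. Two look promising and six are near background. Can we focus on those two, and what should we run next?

Scores like yours arise from the factor, the medium and the cells' physical surroundings acting together, so your six negatives have failed in only one environment. In endothelial programming, base medium alone can shift ETV2 conversion about threefold, and an early sparse passage can turn SOX17 from an apparent failure into a factor converting almost half the cells. That passage effect is known mainly from one line, and neither effect is assured for smooth muscle. Check both directly.

First, induce all eight in mTeSR, LaSR basal and plain DMEM/F12. Keep their prior culture and added growth factors the same, and run uninduced controls.

Second, on day 2, passage half the wells from each medium using Accutase. Start with 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and uninterrupted doxycycline. Leave the sister wells in place.

Third, measure calponin, an additional smooth muscle marker and viable cell number on day 5. Choose your leaders from that comparison. Before dropping persistent negatives, verify expression and try other densities and longer induction.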